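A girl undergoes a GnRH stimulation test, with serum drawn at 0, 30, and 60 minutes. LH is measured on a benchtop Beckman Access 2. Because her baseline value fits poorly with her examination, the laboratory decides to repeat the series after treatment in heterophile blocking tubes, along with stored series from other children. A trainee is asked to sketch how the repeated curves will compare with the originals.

**Should the trainee draw every curve lower?**

No. On this assay, the tubes can add false LH signal. Most specimens will change little, while a sizable minority may read 2 to 40 times higher. No single scaling factor describes this.

**How can a jump be checked?**

Measure that specimen with and without treatment on a Roche Cobas. Stable Roche values implicate the tube.

**Which curve belongs in the report?**

Use untreated results confirmed on the second platform. A peak appearing only in treated Beckman aliquots could falsely suggest puberty.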